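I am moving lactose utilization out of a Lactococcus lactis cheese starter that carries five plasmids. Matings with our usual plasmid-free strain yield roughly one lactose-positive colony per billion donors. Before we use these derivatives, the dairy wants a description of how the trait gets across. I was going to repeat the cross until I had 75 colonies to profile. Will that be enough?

Profile 25 from each of three counterselectable recipient lineages instead, using the same donor cultures across several matings. Such scarce transfer can involve rearranged plasmids, and one recipient may hide products however many colonies you pick. Laboratories differ on this effect, so check it by comparing your three sets of profiles.

Then electroporate each product into one plasmid-free strain and cross it with both a shared recipient and the one it came from. Much higher transfer suggests that rearrangement was the bottleneck and conjugation itself is efficient. No transfer suggests that it needs a helper.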